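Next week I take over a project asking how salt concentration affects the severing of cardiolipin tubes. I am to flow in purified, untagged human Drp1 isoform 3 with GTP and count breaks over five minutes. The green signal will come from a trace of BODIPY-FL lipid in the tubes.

Would fluorescence compromise Drp1 here? It does when Alexa 488 maleimide sits on native cysteines, which nearly extinguishes lipid-stimulated GTPase activity, or when GFP on either end impairs the enzyme. With labs reporting different outcomes, I'd test any such protein alone for binding and stimulation.

But my dye is in the membrane, and the Drp1 is unmodified, so there is no protein probe to validate. Breaks will appear as gaps in the lipid signal. I'll run the salt series as planned and compare cuts per unit length among tubes of similar radius.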